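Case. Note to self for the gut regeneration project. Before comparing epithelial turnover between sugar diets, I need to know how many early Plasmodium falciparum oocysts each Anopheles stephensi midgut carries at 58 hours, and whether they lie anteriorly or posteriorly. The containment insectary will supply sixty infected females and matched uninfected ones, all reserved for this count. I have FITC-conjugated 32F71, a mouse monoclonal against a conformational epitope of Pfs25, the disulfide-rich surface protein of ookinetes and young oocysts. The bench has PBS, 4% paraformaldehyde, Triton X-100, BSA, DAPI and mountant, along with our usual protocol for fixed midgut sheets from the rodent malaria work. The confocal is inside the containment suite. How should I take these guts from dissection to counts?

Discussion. The easy route is our rodent protocol: open the gut, fix, permeabilise and stain. But that protocol has not been shown to work with this antibody, and a faint result would look like a light infection. Which steps could lose my oocysts?

Timing seems acceptable, since Pfs25 persists on young oocysts, although at 58 hours they will be small and DAPI alone will not identify them. The disulfides make reducing agents dangerous, but none is on my bench. Paraformaldehyde does not reduce disulfides, yet it modifies lysines and crosslinks proteins, which can spoil a conformational epitope. I do not know that 32F71 tolerates it. Uninfected guts cannot tell me, because they should be negative either way.

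Do I need to fix first at all? Pfs25 is on the parasite surface, and oocysts lie on the outer side of the epithelium, beneath the basal lamina. Antibody in the bath should reach them without Triton, although penetration of that lamina is some risk. The direct FITC conjugate makes a short incubation practical, and the confocal is inside containment, so unfixed material need not leave. Staining the native protein therefore avoids the main uncertainty at little cost.

Opening the gut also seems unhelpful before staining. Residual blood meal may contain Pfs25-positive parasites that never crossed, and a loose sheet easily loses its orientation. An intact gut keeps those parasites away from the antibody and retains the Malpighian tubules as a posterior landmark.

So I will dissect into cold PBS, leaving the tubules attached, and incubate the intact, unfixed guts with FITC-32F71 in PBS with BSA for about 45 minutes, cold and dark. After washing, I will mount in PBS under a supported coverslip and image promptly in small batches, setting background with uninfected guts. I will inspect the first few before dissecting the rest, lengthening incubation if the outlines are weak. From stacks through both walls, easing out any obscuring blood after staining, I will count outlined oocysts and record their fractional positions along the gut. I am reasonably confident that staining unfixed gives the most trustworthy count.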